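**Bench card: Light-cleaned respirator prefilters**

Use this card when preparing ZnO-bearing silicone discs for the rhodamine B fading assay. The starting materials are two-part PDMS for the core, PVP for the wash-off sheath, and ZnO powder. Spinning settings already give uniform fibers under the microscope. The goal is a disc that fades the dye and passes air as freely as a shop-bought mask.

1. Spin without ZnO. Putting it in the sheath can leave an almost sealed film, even when fresh fibers look flawless and barely 1 wt% remains.
2. Cure at 100 °C for 24 hours and give three ethanol rinses, so that particles meet only finished fibers.
3. Soak in isopropanol carrying 0.1–0.35 mg/mL ZnO, totaling 4–14% of disc mass, to coat the surface.
4. Bind the particles with two hours of 365 nm light at 5 mW/cm², then rinse and dry.
5. Confirm airflow on the finished disc, because dye fading cannot reveal closed pores.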